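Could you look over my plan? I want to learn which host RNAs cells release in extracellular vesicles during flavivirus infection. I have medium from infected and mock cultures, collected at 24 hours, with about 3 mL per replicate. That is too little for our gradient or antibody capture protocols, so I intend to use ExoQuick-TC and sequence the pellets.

Your infected medium contains virions, which will precipitate too, consuming reads and possibly contributing host RNA. Exploit their greater heat sensitivity. Clarify all media, including mock, add RNase A to 1 U/mL without detergent, and then heat at 56°C for an hour. Virions open while surviving vesicles protect their cargo. The enzyme matters because heat alone removes infectivity but leaves traces of viral RNA. Spin at 3,000 × g for 15 minutes, precipitate the supernatant, and lyse in strong denaturant. Pilot this first, checking plaques, viral RT-PCR and vesicle survival.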